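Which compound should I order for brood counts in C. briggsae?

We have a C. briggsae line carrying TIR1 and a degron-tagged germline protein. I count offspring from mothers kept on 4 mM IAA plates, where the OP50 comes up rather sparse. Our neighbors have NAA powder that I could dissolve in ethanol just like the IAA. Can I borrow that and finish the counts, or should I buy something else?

Best answer: Buy the potassium salt, K-NAA, and dissolve it in water. Around 4 mM, expect poorer lawns with either ethanol-dissolved acid than with the salt, so the borrowed NAA could still leave mothers underfed. Form and solvent count as variables even with an identical active ion. The evidence is only qualitative, so seed plates equally and look.

Keep your IAA too. It can give different phenotypes from K-NAA, and neither reliably wins. Count a few broods on each, including solvent-matched plates and untagged mothers, before believing a small or absent fertility defect.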